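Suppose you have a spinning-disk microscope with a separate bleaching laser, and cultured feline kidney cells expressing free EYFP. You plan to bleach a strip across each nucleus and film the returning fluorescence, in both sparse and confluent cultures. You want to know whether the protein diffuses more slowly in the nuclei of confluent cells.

**1. Most people would fit a one-component, instant-bleach formula and compare the diffusion coefficients, D. Why does that fall short?**

Molecules move while the strip is being bleached, which the formula ignores. It also compresses the whole curve into one number. For nuclear EYFP in these cells, it can return values about 1.5-fold apart for recoveries that a simulation reproduces with the same fast D, plus a slow pool of a few percent in one condition. The curves really differ, but that number cannot say whether most molecules changed speed.

**2. How should you analyse the strips?**

Above all, simulate diffusion during and after the bleach, using the actual strip, laser timing and each culture's nuclear outline. Such a simulation, with a slow pool allowed, gives estimates roughly two to three times the formula's.

Laboratories disagree about whether a slow pool is detectable, even within one cell line, so test both cultures. Fit one component first and inspect the early and late residuals across independent experiments. Put purified EYFP in viscous solution through the same procedure, and correct the imaging or model if that control misfits.

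If the nuclei fit well, stay with one component. If a mismatch repeats only in nuclei, try two, starting from 96% at 50 µm²/s and 4% at 1 µm²/s. Keep the second only if the mismatch disappears.

**3. What could you conclude if confluent cells needed two components?**

You would have a better description of their curves. Chromatin hindering every molecule could produce the same shape, so the fit would prove neither a separate pool nor an unaffected majority. Compare the fast D and the slow fraction separately between cultures, and report which of these features of the recovery differs.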